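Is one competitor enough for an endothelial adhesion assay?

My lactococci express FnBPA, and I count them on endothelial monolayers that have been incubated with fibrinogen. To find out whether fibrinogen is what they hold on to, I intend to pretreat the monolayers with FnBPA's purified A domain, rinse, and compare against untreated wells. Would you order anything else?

Order ClfA's binding domain as your principal competitor, because it targets the same site on fibrinogen. FnBPA can self-associate, so its bound domain might tether your lactococci, giving clusters with no drop in numbers. Leaving out zinc does not guarantee protection. Compare both domains and a nonbinding relative at equal molarity against buffer, recording the clustered fraction with every count. Level counts with new clusters leave fibrinogen in contention. This concern extrapolates from limited FnBPB evidence, so see whether plates coated with the A domain retain FnBPA-positive but not FnBPA-negative lactococci.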